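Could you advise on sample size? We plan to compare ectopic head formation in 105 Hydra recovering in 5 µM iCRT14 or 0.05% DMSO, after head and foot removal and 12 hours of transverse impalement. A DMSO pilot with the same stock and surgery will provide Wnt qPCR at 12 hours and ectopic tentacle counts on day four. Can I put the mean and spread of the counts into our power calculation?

A pilot with an early readout makes me ask what is being counted as success, since promising starts can outnumber completed outcomes. Plant geneticists meet this when chromosomes look repaired in the first meiotic division but fragment in the second. In Hydra, Wnt induction would promise heads in AEP, which fails where Basel and 105 succeed. It could also mislead for aboral wounds, which need the regenerating oral end removed again.

That error requires a marker to stand in for the outcome, and none does in your calculation. Any animal that induces Wnt but grows nothing already enters as a zero. Use the counts as planned, choose the smallest reduction worth detecting, and calculate group sizes with your ordinary method for count data.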